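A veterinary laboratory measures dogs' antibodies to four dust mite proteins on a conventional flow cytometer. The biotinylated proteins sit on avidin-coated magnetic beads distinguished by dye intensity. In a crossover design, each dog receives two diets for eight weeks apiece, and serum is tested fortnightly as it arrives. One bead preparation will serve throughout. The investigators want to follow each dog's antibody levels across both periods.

Each fluorescence reading reflects both the dog's antibodies and the condition of the bead-bound protein, whichever instrument collects it.

**Why would a refrigerated stock be misleading?**

Over sixteen weeks, avidin-captured antigens may gain or lose signal, imitating changes within a dog. Each drifts in its own way, so one scaling factor per run cannot compensate.

**How should the preparation be kept?**

Immediately after blocking, freeze each bead population in dark, single-run aliquots at −80°C. Use PBS at pH 7.4 with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Each tube needs wells × 500 × 1.25 beads. Thaw once, resuspend and pool on the day.

**What must be verified?**

Support for freezing is limited and comes from viral antigens on Luminex beads. After 24 hours, therefore, titrate positive serum in triplicate on frozen and refrigerated beads. Curves should coincide, with a coefficient of variation between conditions generally below 10%. Otherwise, prepare that antigen fresh in small batches. Thereafter, track each antigen with freshly thawed control serum in every run.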